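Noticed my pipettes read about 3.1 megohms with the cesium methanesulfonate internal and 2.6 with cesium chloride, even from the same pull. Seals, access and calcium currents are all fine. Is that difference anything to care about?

No, that's just what you'd expect. Methanesulfonate is bulkier and less mobile than chloride, so the solution conducts less well and an identical tip reads higher. A difference of about 20% is ordinary, and with good seals, access and currents, I'd keep pulling exactly as you are.

There are a few practical points if you use both internals:

- Keep a separate target resistance for each. Pulling wider tips to get the methanesulfonate down to 2.6 megohms gains you little and may make sealing harder.
- Expect series resistance to run slightly higher with methanesulfonate. Your usual compensation and cutoff should cover it.
- Correct for the liquid junction potential before comparing voltage dependence between them. Against a typical chloride bath, it's often around 10 mV for methanesulfonate and 5 mV or less for cesium chloride, enough to look like a small gating shift. Calculate it for your actual recipes, especially with a TEA bath, and subtract it from the command voltage.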